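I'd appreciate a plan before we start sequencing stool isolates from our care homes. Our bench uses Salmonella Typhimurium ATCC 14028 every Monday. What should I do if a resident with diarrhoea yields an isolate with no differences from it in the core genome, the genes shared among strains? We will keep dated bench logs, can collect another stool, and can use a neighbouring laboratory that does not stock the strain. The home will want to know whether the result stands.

Keep the resident as a provisional case. ATCC 14028 stocks often match patient isolates that have no known laboratory link, so identity alone cannot establish contamination or laboratory exposure.

Review your logs and the resident's exposures, inspect the assembly for acquired genes, and send fresh stool next door. Resequencing your isolate cannot exclude earlier contamination. If sequencing confirms regrowth, investigate every exposure. If nothing grows and the control shared the original session, suspect contamination and audit that batch. Otherwise, since shedding may have ended, retain the case with its source unresolved.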